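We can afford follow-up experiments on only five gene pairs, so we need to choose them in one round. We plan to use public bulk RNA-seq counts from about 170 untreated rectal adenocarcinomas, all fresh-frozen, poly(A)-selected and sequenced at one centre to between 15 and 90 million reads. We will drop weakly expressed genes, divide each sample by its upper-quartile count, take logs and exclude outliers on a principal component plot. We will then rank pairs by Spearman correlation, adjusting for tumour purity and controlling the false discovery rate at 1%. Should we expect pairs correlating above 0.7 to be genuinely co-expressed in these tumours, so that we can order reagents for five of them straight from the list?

Chance is the easiest worry to settle. With 170 tumours, a null correlation has a standard error near 0.08, so 0.7 will essentially never arise by luck, even among a hundred million pairs. But false discovery control only tells us that something links two measurements, and that could be their handling.

Counting noise also looks harmless. After we drop weak genes, even 15 million reads gives usable counts, and independent noise mostly weakens correlations.

The sixfold range in depth is more troubling for what it may reflect. Collections like this accumulate over time, while reagent lots, protocols and instruments change even within one centre. RNA also decays between surgery and freezing, and poly(A) selection then loses more of long transcripts. Such effects differ between genes, whereas dividing by the upper quartile applies one correction to them all. Similarly affected genes will therefore still move together. If a shared technical factor shifts two otherwise stable, unrelated genes with a standard deviation of 0.5 log units, against independent variation of 0.3, their correlation is 0.25 divided by 0.34, or about 0.74. Removing outliers would leave a gradient or a large batch intact, and choosing the highest correlations could favour these very pairs.

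Cell mixture can do something similar. Two equally pure tumours may contain very different proportions of fibroblasts, muscle and lymphocytes, so markers of one cell type can correlate strongly after purity adjustment without any coordinated regulation.

We should therefore not order straight from the list. Many pairs will be real, but we can be fairly confident that the threshold alone cannot identify them. We should rerank after also adjusting for depth, batch, RNA integrity and estimated cell composition, then choose five pairs that remain strong within batches and in an independent cohort. Both checks use public data and preserve our single round of experiments.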